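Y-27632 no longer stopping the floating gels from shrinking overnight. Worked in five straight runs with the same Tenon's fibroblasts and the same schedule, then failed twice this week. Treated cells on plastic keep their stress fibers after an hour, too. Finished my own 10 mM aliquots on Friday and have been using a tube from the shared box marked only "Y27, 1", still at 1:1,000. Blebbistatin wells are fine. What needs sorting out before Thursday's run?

The shared tube is the likely culprit. If "1" means 1 mM, you're dosing at 1 µM instead of 10 µM, which would explain both the contraction and the persistent stress fibers. It could also be degraded or mislabeled.

- Order fresh Y-27632 today, or borrow a documented stock. Make 10 mM in sterile water and freeze labeled aliquots at −20°C.
- Ask the tube's owner what "1" means.
- Before Thursday, treat cells on plastic for an hour with vehicle, verified 10 µM drug, and the shared tube at 1:1,000 and 1:100.

Stress fiber loss at 1:100 supports a weak stock. If even verified drug fails, thaw earlier-passage cells. Run Thursday's gels with verified stock, keeping blebbistatin as the control, or postpone. Flag both failed runs as having an unknown dose.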